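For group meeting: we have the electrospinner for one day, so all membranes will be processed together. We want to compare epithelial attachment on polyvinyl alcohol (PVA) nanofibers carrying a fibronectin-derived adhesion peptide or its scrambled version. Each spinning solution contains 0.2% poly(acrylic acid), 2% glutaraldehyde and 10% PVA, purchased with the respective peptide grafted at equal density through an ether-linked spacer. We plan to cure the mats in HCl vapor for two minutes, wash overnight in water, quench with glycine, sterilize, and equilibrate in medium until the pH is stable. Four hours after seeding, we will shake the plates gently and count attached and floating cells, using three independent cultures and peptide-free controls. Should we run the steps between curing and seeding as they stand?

If the peptide promotes attachment, I should find more cells on its mats than on the scrambled or peptide-free ones. I need to know whether processing could fake that difference or erase it, since any mistake will reach every membrane.

Losing the peptide would erase it. A blended peptide could leach overnight, and an ester linkage might hydrolyze, but this one is grafted through an ether, which should withstand two minutes of HCl vapor, water and glycine. Glutaraldehyde could modify a free peptide amine, but that exposure begins in the spinning solution, so changing the later steps would not prevent it.

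Could the mats dissolve? Ten percent PVA gives about 2.3 M hydroxyl groups, and 2% glutaraldehyde is about 0.2 M, with each molecule able to bind four hydroxyls. Only a small fraction needs to react to make the chains insoluble, and the resulting acetals are stable in neutral medium.

Leftover reagents could leave cells floating on every mat. However, the overnight wash removes free glutaraldehyde and HCl, and glycine caps the remaining aldehydes. Poly(acrylic acid) holds protons that water alone may not remove, which makes me consider a base wash. But it is only about 2% of the polymer mass, and equilibrating in medium until the pH is stable already neutralizes it. A base wash would leave those groups in the same final state. Sterilization is shared by all the mats and also precedes equilibration, so soluble residues have time to leave.

Could I get a false difference? The scrambled peptide has the same composition and graft density, so charge and nonspecific protein adsorption should be closely matched. The peptide-free mats show background attachment and trapping among fibers, while counting both attached and floating cells accounts for uneven seeding. I see no likely way for shared washing and quenching to favor one sequence.

None of these risks calls for another treatment. I will run the steps between curing and seeding as they stand.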